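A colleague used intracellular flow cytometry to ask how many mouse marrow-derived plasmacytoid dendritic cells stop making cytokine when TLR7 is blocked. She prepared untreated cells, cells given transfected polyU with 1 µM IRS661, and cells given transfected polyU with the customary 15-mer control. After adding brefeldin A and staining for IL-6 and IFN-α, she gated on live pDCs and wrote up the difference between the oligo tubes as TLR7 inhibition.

These tubes cannot separate inhibition by IRS661 from stimulation by its control. The 15-mer can induce both cytokines unaided and increase polyU-driven IL-6, even when polyU-driven IFN-α looks unaffected. That would inflate her estimate on any instrument. The evidence is narrow, so she should check in her own cells.

She should repeat the experiment with a composition-matched, fully phosphorothioated 20-mer scramble of IRS661 that lacks the 5′ inhibitory motif and adds no CpGs or guanine runs. Vehicle, 1 µM scramble and 1 µM IRS661 each need tubes with medium, transfection reagent alone and complexed polyU, all stained for both cytokines.

Across independent cultures, the scramble must give background staining without polyU and closely match vehicle with it. A stimulating scramble needs replacing, while a suppressing one calls for lower, equal doses of both oligos. After subtracting the unstimulated vehicle frequency, she should calculate 1 − (IRS661 frequency / reference frequency), using vehicle and then scramble as the reference. Agreement would show that the control is not driving her conclusion.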